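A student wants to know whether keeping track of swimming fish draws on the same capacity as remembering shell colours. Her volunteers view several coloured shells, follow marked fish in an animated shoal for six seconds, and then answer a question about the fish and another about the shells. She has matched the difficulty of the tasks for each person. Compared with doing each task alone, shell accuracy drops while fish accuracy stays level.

**1. Does the level fish score show that tracking has its own capacity?**

No. The shells are loaded first and must survive the entire tracking period, which volunteers may prioritise. This arrangement can push the whole cost onto memory, even with matched difficulty and the fish question asked first.

**2. How should she rebuild the trial?**

She should start both tasks together, showing the shell colours and rings around the target fish for about 1.2 seconds. The rings then vanish and the shells turn white while the fish swim. When motion stops, both probes appear together: one fish is ringed, and the colours return, with one changed on half the trials. Only then does she ask one randomly chosen question. Volunteers must keep both tasks going, and no earlier answer can disturb the scored one.

**3. What would indicate sharing?**

Both tasks would show a positive cost, calculated as logit(single accuracy) − logit(dual accuracy), where logit(p) = ln[p/(1−p)]. The competition could lie in encoding, however, so she could not conclude that storage is shared.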